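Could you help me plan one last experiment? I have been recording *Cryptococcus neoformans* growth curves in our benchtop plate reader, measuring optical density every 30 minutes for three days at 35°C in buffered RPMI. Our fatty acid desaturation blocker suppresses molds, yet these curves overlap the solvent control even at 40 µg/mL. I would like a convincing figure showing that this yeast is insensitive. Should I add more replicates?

Spend that experiment on the gas supply. Your reader presumably holds room air, and *Cryptococcus* can tolerate a lipid inhibitor there yet respond at the CO2 level of tissue. Extra replicates would miss that.

Split one inoculum between matching dose series under breathable seals. Run one in air and one in 5% CO2, using a gas module or incubator, with identical temperature and shaking. Check pH, and compare curves with solvent controls from the same gas, because CO2 itself can slow growth. This effect is documented for few compounds, but claim insensitivity only if both series show no inhibition.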